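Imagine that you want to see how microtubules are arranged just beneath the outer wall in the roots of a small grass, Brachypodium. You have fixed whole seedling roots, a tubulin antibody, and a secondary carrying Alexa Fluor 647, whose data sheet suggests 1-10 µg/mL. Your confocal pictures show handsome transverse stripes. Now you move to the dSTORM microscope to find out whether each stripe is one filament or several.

A molecule can be located precisely only when its flash stands alone and rises well above the background. A root works against you on both counts. Its wall forces you to illuminate deeper than TIRF would, exciting dye that is out of focus. And since some fraction of the dye is always emitting, a densely stained stripe gives merged flashes. Follow the data sheet, and you may reconstruct no filaments at all.

So fix the primary at about 1 µg/mL and bring the secondary far down, comparing 0.4, 0.1, 0.04 and 0.02 µg/mL. For each, calculate the precision σ from σ² = (s² + a²/12)/N + 8πs⁴b²/(a²N²). Here s is the standard deviation of the point spread function, a is pixel size, N is photons per event, and b is background noise in photons per pixel. Keep that last term, because in tissue it can dominate.

You want the smallest σ that still draws continuous lines, likely near 0.04-0.1 µg/mL. That figure comes from Arabidopsis, and other laboratories have had uneven results, so establish it for your grass.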